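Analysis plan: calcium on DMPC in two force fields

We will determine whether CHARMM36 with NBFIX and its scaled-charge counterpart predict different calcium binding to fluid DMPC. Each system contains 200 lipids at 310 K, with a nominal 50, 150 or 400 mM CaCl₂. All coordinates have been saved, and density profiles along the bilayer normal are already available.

The primary outcome will be directly coordinated Ca²⁺ per lipid. Profiles will be supplementary, since NBFIX can remove most contacts without shifting ions to another depth.

An ion will score once per frame if its shortest periodic distance to any phosphate or ester carbonyl oxygen is below 0.325 nm, a cutoff we will verify against each model's first radial distribution minimum. The mean score, divided by 200, will be plotted against bulk molarity, calculated as 55.5 times the ion-to-water ratio farthest from the membrane. Any extension to phosphatidylserine will add carboxylate oxygens and leave open which model binds more.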